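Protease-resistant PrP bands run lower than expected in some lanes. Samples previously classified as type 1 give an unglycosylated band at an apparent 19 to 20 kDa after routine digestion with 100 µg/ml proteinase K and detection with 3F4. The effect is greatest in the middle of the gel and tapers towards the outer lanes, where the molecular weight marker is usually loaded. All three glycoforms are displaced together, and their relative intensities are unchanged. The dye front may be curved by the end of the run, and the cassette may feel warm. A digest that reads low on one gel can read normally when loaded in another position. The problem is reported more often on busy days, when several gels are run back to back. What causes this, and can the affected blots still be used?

This is almost certainly gel smiling from overheating. The centre of the gel gets warmer than the edges, so samples there run faster and read too small against a marker in an outer lane. Back-to-back runs make it worse because the tank and buffer start warm. A real difference in PrP type or PK cleavage would follow the digest wherever it was loaded.

Affected blots still show that protease-resistant PrP is present, and glycoform ratios remain usable if the bands are well resolved and unsaturated. They should not be used to assign or change type, because the error is about as large as the 2 kDa difference between types 1 and 2. Rerun the remaining digest instead of correcting for the curve. There is no need to digest again.

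Use fresh, cool running buffer for every run, fill the outer chamber to the maximum recommended level, and lower the voltage to about 100 to 120 V. On busy days, alternate tanks or add an ice pack. Load type 1 and type 2 standards near the middle as well as towards the edges, so that every sample has one nearby. Avoid the outermost wells, and fill unused ones with sample buffer.

To confirm the fix, run one known type 1 digest in both central and outer lanes. The bands should be level and the dye front straight. If they still curve, compare the current with that of a good run, remake the buffer in case it is too concentrated, and check for a leaking inner chamber. Any sample that still runs low beside a type 1 standard on a straight gel should be probed with 12B2 and 1E4 for a type 2 or mixed pattern.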